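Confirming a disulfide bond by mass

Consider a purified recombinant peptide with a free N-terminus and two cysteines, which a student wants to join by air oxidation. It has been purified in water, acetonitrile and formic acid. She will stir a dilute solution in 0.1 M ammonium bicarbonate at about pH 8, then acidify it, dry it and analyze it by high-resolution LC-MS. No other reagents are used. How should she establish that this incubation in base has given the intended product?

Before interpreting the spectrum of a base-treated peptide, note which base was used. Molar triethylamine or tripropylamine brings trace aldehyde that adds 26.016 or 40.031 Da, respectively. Contact with any trialkylamine therefore calls for a search for the matching shift and a control with a non-amine base. This peptide meets only ammonium bicarbonate, so those precautions are unnecessary and the usual comparison applies.

First, run the reduced starting material and the oxidized sample under the same conditions. Next, use the isotope spacing to assign charge states and calculate neutral monoisotopic masses. One disulfide removes two hydrogen atoms, so the product should be 2.016 Da lighter than the starting peptide. Check the isotope pattern carefully, because a dimer joined by two disulfides has the same mass-to-charge ratio at twice the charge. Finally, reduce a portion with TCEP and confirm that the original mass returns.

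If the product is a monomer that has lost 2.016 Da and regains it on reduction, conclude that the intended disulfide has formed.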